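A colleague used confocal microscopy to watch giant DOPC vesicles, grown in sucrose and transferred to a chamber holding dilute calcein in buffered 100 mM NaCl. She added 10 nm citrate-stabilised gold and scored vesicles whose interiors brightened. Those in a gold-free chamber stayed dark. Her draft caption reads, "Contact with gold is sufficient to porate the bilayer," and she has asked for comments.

The word "sufficient" goes beyond the experiment. Whether dye is watched entering one vesicle or leaving millions, gold added in saline meets the membrane together with salt. Citrate gold can cause leakage under those conditions yet bind with little or no leakage at low ionic strength. Dark control vesicles are expected whether or not the gold needs salt.

She should divide one preparation among four chambers: saline and sucrose, each with and without gold. Both baths should match the internal osmolarity and share their buffer, pH and dye concentration, with equal gold per lipid. If the vesicles no longer settle, she can tether them identically in all chambers. She should then track inside intensity divided by outside intensity against each bath's control. Vesicles grown and imaged without either osmolyte, with their own blank, would test for sucrose protection.

Entry only in saline warrants "salt-dependent permeabilisation". Entry in both baths means added salt is dispensable. Evidence for the salt effect comes from much smaller vesicles, so these chambers must settle it for hers. Meanwhile, the caption should say "Gold induces dye entry in 100 mM NaCl."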